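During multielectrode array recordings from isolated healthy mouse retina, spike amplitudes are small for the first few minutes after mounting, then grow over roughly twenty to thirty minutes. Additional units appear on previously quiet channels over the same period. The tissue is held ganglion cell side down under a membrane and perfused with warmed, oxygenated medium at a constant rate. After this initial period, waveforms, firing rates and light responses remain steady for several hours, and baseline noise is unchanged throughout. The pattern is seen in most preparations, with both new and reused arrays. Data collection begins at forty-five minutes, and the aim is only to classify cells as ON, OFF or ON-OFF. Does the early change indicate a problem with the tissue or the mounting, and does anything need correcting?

No, this is normal settling, and nothing needs correcting. The retina gradually comes into closer contact with the electrodes under the membrane while recovering from dissection, so spikes grow and smaller units rise above threshold. Unchanged noise and hours of steady light responses indicate healthy tissue and a stable mount.

Starting at forty-five minutes is appropriate for classifying ON, OFF and ON-OFF cells. Set detection thresholds and build sorting templates from the settled period, because the early amplitude drift can split one cell into several units. The mounting would only need attention if amplitudes later fell or light responses faded during the recording.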